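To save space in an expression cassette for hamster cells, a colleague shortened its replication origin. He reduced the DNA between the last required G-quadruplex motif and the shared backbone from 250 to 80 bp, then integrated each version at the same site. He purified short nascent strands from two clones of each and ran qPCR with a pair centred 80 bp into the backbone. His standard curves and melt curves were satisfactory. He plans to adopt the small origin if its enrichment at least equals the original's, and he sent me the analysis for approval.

I cannot approve the decision on this measurement. His amplicon is 330 bp from the motif in the original and only 160 bp away in the small origin. The length of nascent strands does not make those positions equivalent, because their coverage rises to a peak. A move of this size can give about twice the signal, so an origin that had lost half its activity might still pass his test. Good standard curves cannot reveal that.

The most important repair is one new primer pair. He should take the 3′ end of the last required G4 as zero and count downstream along the G-rich strand to the amplicon midpoint. He then needs a single distance, D, that gives an insert-specific product in both constructs, and 330 bp will serve. The position within the backbone is D − L, where L is the length between motif and backbone. For the original, 330 − 250 gives his existing 80 bp position. For the small origin, 330 − 80 puts the new midpoint 250 bp in. Agreement within about 20 bp is the aim.

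Next, he should calibrate each pair on genomic DNA from the corresponding line, so that primer efficiency does not pass for origin strength. Enrichment should be expressed against a strong endogenous origin in the same preparation, with copy number accounted for and background measured about 5 kb away.

Finally, he should run both pairs on all four clones and plot enrichment against distance, adding pairs to obtain several matched points. Overlapping profiles would support adopting the small origin, whereas a consistently lower profile would indicate a real loss. A displaced or wider profile would mean that one amplicon cannot decide, and replication timing would then be a helpful, though fallible, check.

He should not just halve his existing value. The twofold estimate has a narrow basis, and his own plot will show how much position matters in hamster cells.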